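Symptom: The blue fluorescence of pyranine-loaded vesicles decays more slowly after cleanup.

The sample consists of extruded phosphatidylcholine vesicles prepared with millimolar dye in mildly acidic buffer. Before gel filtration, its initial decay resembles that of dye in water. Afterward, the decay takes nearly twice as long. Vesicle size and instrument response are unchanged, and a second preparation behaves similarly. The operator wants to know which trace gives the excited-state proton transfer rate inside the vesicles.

Explanation: Use the filtered trace. Before cleanup, outside dye overwhelms the signal. Trapped pyranine can react at around half the aqueous rate of 9 ns⁻¹, even in a wide lumen. It probably interacts with inner-leaflet lipid, which is present in large local excess.

Action: Filter just before recording, excite near 400 nm and detect at 440–470 nm. Fit the initial drop by reconvolution with the instrument response, letting the rate vary from 2 to 12 ns⁻¹ after starting at 5 ns⁻¹. Report it as an effective rate. Examine the recombination tail separately after multiplying the intensity by exp(t/5.5 ns).

Verification: At equal pH and buffer composition, free dye and unfiltered vesicles should agree, while filtered vesicles should be slower. A return toward 9 ns⁻¹ suggests leakage, so filter again.

Limits: Neither the size nor the cause of the slowdown is firmly established. Remeasure when conditions change, and test for association using anisotropy, different loadings and different salt levels. A slow decay does not make this dye a surface reporter, so choose a lipid-tethered probe for that job.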